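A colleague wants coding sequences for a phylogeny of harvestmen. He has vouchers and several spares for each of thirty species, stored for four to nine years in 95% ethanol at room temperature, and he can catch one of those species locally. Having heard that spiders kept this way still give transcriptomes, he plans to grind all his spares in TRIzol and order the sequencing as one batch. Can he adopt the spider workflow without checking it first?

No, he needs a small comparison first. What he heard is true of cobweb and huntsman spiders: after years in 95% ethanol at room temperature, extracts that pass screening recover about nine in ten conserved arachnid (BUSCO) genes, perhaps with partial ones among them, and a few thousand shared single-copy orthologs. Similar results in harvestmen are a reasonable hope, but grinding every spare would leave him no second attempt.

He should take a few expendable animals of the local species, covering his storage ages, and one freshly caught control. Each is blotted, ground whole over liquid nitrogen and extracted with 900 µl of TRIzol and 8 µl of glycogen. He should judge the full capillary electrophoresis traces, since many arthropods have a natural 28S rRNA break that skews integrity scores, and count how many pass. He then sequences amplified cDNA from those and compares complete BUSCOs and ortholog counts at equal depth.

If only the control works, he should switch to DNA or fresh collecting. If the stored animals come close, he should go on to the other species, holding back spares for failures.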